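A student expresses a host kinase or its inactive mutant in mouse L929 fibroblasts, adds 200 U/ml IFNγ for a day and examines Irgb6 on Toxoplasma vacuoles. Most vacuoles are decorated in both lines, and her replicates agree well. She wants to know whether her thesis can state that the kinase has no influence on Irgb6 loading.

She should repeat the comparison near the induction threshold and measure each vacuole's brightness.

**Why lower the dose?** Strong induction can obscure inhibition, perhaps because Irgb6 exceeds the kinase's capacity.

**How low should she go?** About 0.3 U/ml is a thinly supported starting guess. She should titrate controls from 0.1 to 200 U/ml, then compare lines from the lowest dependable signal upward.

**What should replace counting alone?** Since badly depleted vacuoles still look decorated, she should select them by phase contrast, record background-subtracted intensities at identical, unsaturated exposure, and calculate 1 − (active mean / mutant mean) per dose.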